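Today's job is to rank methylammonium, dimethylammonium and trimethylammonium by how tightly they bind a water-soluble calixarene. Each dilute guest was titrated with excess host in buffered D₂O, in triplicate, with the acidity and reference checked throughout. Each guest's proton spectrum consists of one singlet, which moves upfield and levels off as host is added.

Different protons on one molecule can return different apparent dissociation constants, sometimes different enough to overturn a ranking. When a guest has several signals, that is my reason to examine them individually and then consider a shared fit.

These guests have one signal each. Their methyl protons are equivalent, and the protons on nitrogen have exchanged with the solvent. I have no probes to choose between and nothing to pool or leave out, so the ordinary single-curve analysis is right.

I'll fit each titration to δ = δ₀ + Δδmax·L/(Kd + L), taking L as the host concentration. If Kd comes out near the guest concentration, I'll switch to the quadratic binding equation to allow for depletion. Since the curves level off, the fits should be able to separate affinity from maximum shift.

After looking over the residuals, I'll calculate confidence intervals from the triplicates and list the guests by increasing Kd. Any pair whose difference falls within its uncertainty will go down as unresolved.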